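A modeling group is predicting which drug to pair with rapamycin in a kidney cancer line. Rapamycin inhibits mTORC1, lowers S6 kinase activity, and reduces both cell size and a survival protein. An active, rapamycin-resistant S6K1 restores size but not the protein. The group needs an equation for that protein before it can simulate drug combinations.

Approximate the protein's loss as L = a·x + b·y + c, where x and y are the activities lost by S6K1 and S6K2, a and b are their weights, and c covers other routes. Ideal S6K1 rescue sets x to zero, leaving b·y + c. Calling this remainder another pathway assumes, untested, that S6K2 contributes nothing.

Therefore, estimate a and b by selectively knocking down each kinase without drug. Check the shared regulator using rapamycin-resistant mTOR, remembering that it has other targets. If b dominates, model S6K2 as the probable mediator, and test active S6K2 before ranking combinations.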